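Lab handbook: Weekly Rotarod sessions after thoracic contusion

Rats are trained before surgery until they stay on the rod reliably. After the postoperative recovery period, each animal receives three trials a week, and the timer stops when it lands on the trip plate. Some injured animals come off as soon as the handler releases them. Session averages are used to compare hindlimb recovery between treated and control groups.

A rat that drops on release still has working forelimbs, so even with paraplegia it should grab the rod. If it does not, it may be refusing. Training does not prevent this, and a third to a half may refuse, although evidence is limited and laboratories may differ.

1. Before testing, define an attempt as forepaw grasp plus effort to stay on, and fix the analysis. This keeps results from influencing the rules.
2. Have a blinded handler log grasp and effort before latency, because the timer cannot detect either.
3. Time every attempt, scoring immediate failure as 0 s. Deleting these zeros would exaggerate recovery.
4. After a non-attempt, rest the rat and retry at most twice. Check pain, health and cage-lid grip to exclude physical causes.
5. Code persistent non-attempts as refusals with blank latency, because zeros would add scatter and dilute group differences.
6. Average attempted trials, leaving sessions without any missing.
7. Report refusals by group and week, and reanalyze with them as zeros, since refusal may reflect impairment.
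8. Film trials for a second blinded rater, because the criterion is unvalidated. Never apply it when forelimbs are impaired.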